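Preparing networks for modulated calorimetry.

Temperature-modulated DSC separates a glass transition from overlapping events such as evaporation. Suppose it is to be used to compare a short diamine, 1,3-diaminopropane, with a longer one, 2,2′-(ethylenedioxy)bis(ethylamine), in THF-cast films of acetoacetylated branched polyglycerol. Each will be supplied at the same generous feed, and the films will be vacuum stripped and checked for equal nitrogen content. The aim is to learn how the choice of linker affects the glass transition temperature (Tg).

Set both feeds at about 1.2 amine groups per acetoacetate, so that moles of diamine equal 0.6 times moles of acetoacetate. A shared large excess does not make a fair comparison. In these networks, the longer diamine gives a Tg plateau, whereas diaminopropane lowers Tg at feeds of 2.4 or more, even after stripping. The excess therefore understates the short linker's advantage.

Modulation cannot correct this, because the film itself has a lower Tg. Matching nitrogen contents offer no protection either, since nitrogen stays near one per acetoacetate throughout the decline. The visible signs are extra infrared bands at 1739 and 1238 cm⁻¹.

Cast each mixture at 0.05 M acetoacetate, evaporate overnight, and cure under vacuum for 1 hour at 85 °C. Strip both films under vacuum at 150 °C for the same period of 15–60 minutes. Read Tg from the reversing signal on the second heating, using identical settings. Expect the longer linker to lie roughly 50 to 70 °C lower, and report the difference between these two 1.2 films as the linker effect.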